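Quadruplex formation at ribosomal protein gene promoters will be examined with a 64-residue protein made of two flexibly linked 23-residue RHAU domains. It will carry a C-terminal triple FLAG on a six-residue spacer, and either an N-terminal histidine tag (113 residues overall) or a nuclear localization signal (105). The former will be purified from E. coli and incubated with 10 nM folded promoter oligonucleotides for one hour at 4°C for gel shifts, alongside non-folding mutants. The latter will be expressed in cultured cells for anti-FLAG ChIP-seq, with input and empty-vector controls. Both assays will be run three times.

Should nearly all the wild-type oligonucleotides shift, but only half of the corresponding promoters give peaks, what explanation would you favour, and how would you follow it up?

I would favour the explanation that nearly all these sequences can form quadruplexes, but only about half are detectably folded and accessible in the cells. A prefolded oligonucleotide has no competing strand, whereas a promoter motif must escape duplex pairing and contend with nucleosomes, bound proteins and helicases.

The tags deserve a moment's thought, because the additions make up roughly 40% of each construct and are charged. To explain the split, however, they would have to prevent binding to particular quadruplexes only in the cellular version. The largest addition, the acidic triple FLAG, is on both proteins, and the gel shifts show that the protein binds nearly all the targets with it attached, while the mutants test dependence on folding. The remaining difference is a short histidine tag versus a localization signal, and the peaks show that the nuclear version also binds. That swap might modestly change overall affinity, but is unlikely to exclude half the targets, so I would not rebuild the constructs.

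For follow-up, compare promoters with and without peaks for chromatin accessibility, nascent transcription and motif stability, using continuous enrichment over input so that near-threshold sites are not counted as absent. Then repeat the gel shifts for several from each group as duplexes annealed in potassium. If the promoters without peaks are less accessible, or lose their quadruplexes more readily to the complementary strand, that would point to what limits them in cells.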